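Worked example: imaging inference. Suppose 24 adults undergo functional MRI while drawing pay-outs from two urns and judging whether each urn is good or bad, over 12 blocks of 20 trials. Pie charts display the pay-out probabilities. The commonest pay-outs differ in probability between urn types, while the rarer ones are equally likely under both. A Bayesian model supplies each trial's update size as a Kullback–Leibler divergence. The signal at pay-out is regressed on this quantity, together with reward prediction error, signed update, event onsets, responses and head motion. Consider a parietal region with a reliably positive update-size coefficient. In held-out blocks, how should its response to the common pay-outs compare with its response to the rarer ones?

I'll start with what each pay-out tells the participant. A rare pay-out is equally likely under both urn types, so its likelihood ratio is one, the posterior equals the prior, and the Kullback–Leibler divergence is zero. A common pay-out favours one type and produces a positive update, although that shrinks as the participant approaches certainty.

Could the region really be responding to surprise? Unexpected events often cause the largest belief changes, and parietal cortex responds to oddballs. Here, however, the rarest events produce no update at all. A region driven purely by rarity would tend to have a negative update coefficient, so surprise is a poor explanation for the positive one. A mixed response is possible, but to reverse my prediction, the rarity response would have to outweigh the average update response while variation among common trials still kept the overall slope reliably positive. With no separate surprise regressor absorbing that opposing effect, I think this is unlikely.

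I also wonder whether the pay-outs differ in value enough to drive the comparison. Reward prediction error and signed update are already in the model, so a simple value response should not explain the coefficient, and I would carry the same adjustments into the held-out comparison.

I therefore expect the region to respond more strongly to the common, informative pay-outs than to the rarer, uninformative ones in held-out blocks. The gap should be clearest while the urn's type is still uncertain, typically early in a block, and narrow as beliefs settle.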